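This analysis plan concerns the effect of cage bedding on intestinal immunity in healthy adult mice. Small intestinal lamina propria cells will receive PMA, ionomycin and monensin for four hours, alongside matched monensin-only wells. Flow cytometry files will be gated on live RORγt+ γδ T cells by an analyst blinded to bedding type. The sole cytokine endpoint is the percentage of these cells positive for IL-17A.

The standard stimulation will be retained. This population needs 3 hours of IL-23 priming when the question is IFN-γ capacity, because PMA and ionomycin alone reveal almost none and IL-12 undercounts cells making both cytokines. Our endpoint is IL-17A, which these cells produce readily without priming.

For each mouse, we will calculate 100 × IL-17A+ cells / live RORγt+ γδ T cells and subtract the matched monensin-only value. Bedding groups will be compared with cage as the experimental unit, and the report will state the stimulus.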